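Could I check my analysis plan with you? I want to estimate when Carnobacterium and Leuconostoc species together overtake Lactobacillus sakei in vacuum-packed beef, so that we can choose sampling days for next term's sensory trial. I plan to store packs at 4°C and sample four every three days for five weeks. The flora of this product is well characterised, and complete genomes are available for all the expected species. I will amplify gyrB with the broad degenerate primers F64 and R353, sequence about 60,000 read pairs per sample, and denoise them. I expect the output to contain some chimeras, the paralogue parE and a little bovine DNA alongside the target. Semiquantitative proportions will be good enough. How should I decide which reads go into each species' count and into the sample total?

The obvious rule is to count gyrB reads and discard everything else. That is sound for chimeras and bovine sequences, which represent no bacterial cell and belong in neither the species counts nor the total. The parE reads need more thought, because they come from the very organisms being counted.

The two paralogues compete for the same degenerate primers, and the balance depends on each species' primer sites. One species may yield mostly gyrB, another both, and another mostly parE. Discarding parE could therefore make an abundant species look rare and shift or erase the crossover. Whether that happens here is unknown, but deeper sequencing and more packs would not correct it.

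Could parE be misassigned? With complete genomes for all the expected species, denoised variants should be traceable to both species and locus, so this objection largely falls away.

Should the two genes simply be added? Both are normally single-copy, so a species amplifying both well could be counted up to twice as heavily as one amplifying only one. That may be tolerable for broad proportions, but it could move a slow crossover by several days. Taking the better-amplified locus for each species avoids that double counting and also protects species whose gyrB amplifies poorly. Some primer bias will remain, which is acceptable for a semiquantitative result.

The best plan is therefore to remove chimeras and bovine reads, then assign the remainder against both genes from every genome. For each species, count whichever locus gives more reads across the whole experiment, keeping that choice fixed for all samples. The total should be the sum of those counts, including other bacteria treated the same way. The crossover is where Carnobacterium plus Leuconostoc first consistently exceeds L. sakei, a comparison in which the total cancels.

This should locate a clear crossover to within a sampling interval or two, with moderate confidence. One worthwhile precaution is to sequence a mixture of these species in known proportions, to reveal any large remaining bias.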